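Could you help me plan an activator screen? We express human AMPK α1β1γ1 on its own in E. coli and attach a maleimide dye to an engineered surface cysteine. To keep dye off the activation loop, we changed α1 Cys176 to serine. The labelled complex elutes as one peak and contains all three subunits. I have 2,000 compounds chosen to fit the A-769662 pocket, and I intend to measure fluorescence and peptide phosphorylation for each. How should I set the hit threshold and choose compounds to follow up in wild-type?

Set the enzyme's phosphorylation state before you set a threshold, or you could discard the compounds you want. Wild-type leaves E. coli with roughly 60% of β1-Ser108 autophosphorylated, despite having no phosphate on α-Thr172. C176S leaves with no detectable phosphate on either. Since phospho-Ser108 stabilises your target pocket, even a perfectly folded batch should respond poorly to A-769662 alone, and the dye would be easy to blame.

1. Confirm that your substitution is two residues after the threonine conventionally called Thr172.
2. Blot equal amounts of untreated wild-type, unlabelled mutant and labelled mutant for total α1, total β1, pThr172 and pSer108. Add CaMKK2-treated wild-type as a positive control. In the untreated lanes, expect equal totals, no pThr172, and pSer108 only in wild-type. The evidence for this pattern is limited, so let your blot decide.
3. Assay both mutant samples with A-769662 plus AMP. Synergistic activation shows that they work. If only the labelled sample fails, investigate the labelling.
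4. Treat all three with CaMKK2 and MgATP. This phosphorylates Thr172 and lets AMPK phosphorylate its own Ser108. Follow both sites until they plateau, then remove the CaMKK2.
5. Confirm matching occupancy by mass spectrometry if you can, because the substitution could alter pThr172 antibody binding. Check that AMP and A-769662 now each activate separately.
6. Run pilot plates of this material with vehicle and A-769662 controls. If they separate cleanly, start with an activity threshold three standard deviations above the vehicle mean.
7. Rank hits by dose response and confirm them against the matched wild-type.

Keep some untreated mutant as well. It gives you Ser108-unphosphorylated enzyme without a phosphatase step. To ask whether a hit depends on that phosphate, compare it before and after treatment with ULK1 and MgATP, checking that Thr172 stays unmodified and including an S108A control.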